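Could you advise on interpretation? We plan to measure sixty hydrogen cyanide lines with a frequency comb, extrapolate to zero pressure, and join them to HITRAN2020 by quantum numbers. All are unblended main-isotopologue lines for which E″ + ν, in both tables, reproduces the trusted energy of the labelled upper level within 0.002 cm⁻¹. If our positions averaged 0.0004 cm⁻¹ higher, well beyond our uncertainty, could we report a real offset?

A join like yours compares like with like only if both tables name the transitions correctly. That often fails for HCN in this release, where wrong branch letters point to the wrong upper J and create apparent discrepancies of roughly 3J cm⁻¹.

Your lines, however, already land on their labelled upper levels. A wrong J would miss by several cm⁻¹ or more, over a thousand times your margin. The mislabelling rate in your selection is therefore zero, and matching directly on labels is appropriate. Go ahead with the join, and report such a result as a real offset between your positions and the database's.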